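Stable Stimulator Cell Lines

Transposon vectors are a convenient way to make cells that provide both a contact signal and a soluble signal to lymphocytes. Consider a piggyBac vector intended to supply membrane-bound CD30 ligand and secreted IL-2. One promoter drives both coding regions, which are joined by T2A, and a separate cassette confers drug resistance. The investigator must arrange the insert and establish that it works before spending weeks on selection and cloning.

Place the type II membrane protein, here CD30 ligand, ahead of the secreted protein. The opposite arrangement is attractive because T2A leaves about twenty residues on the upstream product and only a proline on the downstream one, and the ligand binds its receptor through its C-terminal domain. Yet a type II ligand in second position can lose almost all surface expression with little change in cytokine output. Clones chosen by ELISA could then supply only one of the two signals.

The construct is built and checked as follows.

1. Begin the full-length ligand immediately after the Kozak sequence. Preserve its signal anchor, supply no signal peptide and remove the stop codon.
2. Add T2A in frame, allowing its remnant to remain on the extracellular end.
3. End with IL-2, including its signal peptide and a stop codon.
4. For an untested pair such as this, also build the reverse order. Before selection, transfect each beside a mixture of single-gene plasmids, holding total DNA mass constant.
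5. At about 48 hours, measure the ligand by flow cytometry of unpermeabilized cells and IL-2 by ELISA of the medium. Eliminate any arrangement that loses either.
6. Assess function in co-culture with responsive lymphocytes. Where activity is poor, look for uncleaved fusion protein by immunoblot.

Equal expression need not give equal potency, and the remnant may reduce activity. A weaker co-culture response alone is nevertheless insufficient grounds for discarding a construct that expresses both products well.

The reason for the order effect is unknown. An upstream signal peptide may commit the ribosome to the translocon and disturb insertion of a protein whose N-terminus must stay cytosolic. Direct support is confined to 4-1BBL with IL-12, which is why step 4 is necessary. Rescue by a furin site is untested, and the recommendation does not extend to type I proteins, IRES vectors or separate promoters.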